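The Rx-cre driver is meant to remove a gene from the developing mouse retina, revealing which cells need it. Deletion can be complete on the nasal side but patchy elsewhere. Cells that keep the gene survive and make it seem less necessary, unless staining for its protein exposes them.

The death gene hid is meant to remove fly neurons so that their influence on neighbours can be tested. Removal can be nearly total in adults but unfinished during development, when remnants possibly still provide signals. Each tool falls short somewhere, and assuming otherwise can make its target look unimportant.

**Worked case**

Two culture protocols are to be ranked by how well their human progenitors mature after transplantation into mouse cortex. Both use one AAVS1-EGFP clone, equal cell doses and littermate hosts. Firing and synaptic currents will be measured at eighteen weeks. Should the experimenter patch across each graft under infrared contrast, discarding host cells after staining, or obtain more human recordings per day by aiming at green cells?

The faster route depends on a genetic tool covering the whole population at the relevant moment. The retina warns that coverage may differ among cells, and the fly that it may differ between stages. Here the uncovered cells would be human neurons without fluorescence. No fully labelled region is known, so moving the sampling site, as one does in retina, offers no assurance.

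Reporters can fall silent as grafted progenitors differentiate into neurons, and AAVS1 is no exception. If silencing increases with maturity, green cells will understate firing and connectivity, and the better protocol could lose its lead. The evidence for this is only qualitative.

The infrared route is therefore preferable. Fill every recorded cell with a contrasting dye, note its brightness and position, and confirm it with STEM121 and MAP2. In each animal, also choose human neurons without viewing the reporter and count how many are natively bright enough to target. Rank the protocols using visible and invisible neurons together, weighted by their abundance.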